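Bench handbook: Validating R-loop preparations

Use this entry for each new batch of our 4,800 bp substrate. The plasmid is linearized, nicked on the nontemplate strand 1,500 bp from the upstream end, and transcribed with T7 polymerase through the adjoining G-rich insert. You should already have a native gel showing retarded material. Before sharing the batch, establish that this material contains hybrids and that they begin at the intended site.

1. Predict DNA folding of the nontemplate strand beyond the nick. A self-paired flap can stay folded after RNase H, exposing the template, so the customary loss of S1 sensitivity is an unsafe acceptance test. No folding threshold is established.
2. Verify near-complete nicking on a denaturing gel, because intact molecules dilute the signal.
3. Titrate S1 until nicked, untranscribed DNA is barely cut, since bare nicks are also targets.
4. Give nicked and unnicked DNA, with and without transcription, no enzyme, S1, RNase H, or both. Strong breakage should require all four factors.
5. Add the two enzymes together, because gaps may close during a delay. Their lifetimes are unmeasured, so vary the delay and retain a simultaneous tube if you try sequential digestion.
6. Look for a 1,500 bp band, which locates the nick, and a smear at 4,800 − 1,500 − hybrid length, about 3,100 to 3,200 bp. Expect plenty of uncut DNA.
7. Check that RNase H abolishes the S9.6 supershift, because increased cleavage does not mean that RNA survived.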